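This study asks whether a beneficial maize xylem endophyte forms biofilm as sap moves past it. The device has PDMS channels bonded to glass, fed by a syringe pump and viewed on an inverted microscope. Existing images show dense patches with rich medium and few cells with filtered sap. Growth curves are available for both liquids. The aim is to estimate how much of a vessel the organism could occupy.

Coat the channels with carboxymethyl cellulose–dopamine and make coated versus bare channels in sap the primary comparison. Glass and silicone lack the vessel's cellulose-rich lining, so they can understate coverage severalfold. Longer perfusion or heavier seeding would leave that omission in place.

**Preparation.** Sodium carboxymethyl cellulose (10 mg/mL in 0.1 M MES, pH 5.5) will receive one-third volume of ethanol, followed by one molar equivalent of DMTMM for 15 minutes. We will add 0.7 equivalents of dopamine hydrochloride and stir for one day at room temperature, protected from light. After dialysis against 1% NaCl for two days and water for three, the product will be freeze-dried and held at −20°C. Absorbance at 280 nm against standards should indicate roughly 2.5 dopamine groups per 100 glucose units.

**Surfaces.** Channels will be filled with aqueous conjugate at 0, 5, 10 or 20 mg/mL, containing 20 µL of 1 M NaOH per mL, left overnight at 37°C and flushed three times. Calcofluor White will verify deposition in spare channels.

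**Design.** Each surface will be crossed with both liquids, each with a sterile counterpart to measure dye binding. Cultures will start at OD600 0.1 and run for 24 hours at 28°C. Parallel growth measurements will distinguish starvation from failed attachment. Surfaces will be compared at matched stagnant, slow and fast settings, since gentle flow may favor biofilm.

**Outcome.** After 25 minutes in 1% crystal violet and three washes, we will image at least ten fields per condition. Coverage is stained area over total area, with independent cultures as replicates. We will select the coating most clearly separating cultures from sterile counterparts.

**Interpretation.** Greater coverage at comparable growth will indicate that bare channels underestimated capacity. Prior support is narrow, and a gain would not distinguish cellulose recognition from wettability or dopamine effects.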